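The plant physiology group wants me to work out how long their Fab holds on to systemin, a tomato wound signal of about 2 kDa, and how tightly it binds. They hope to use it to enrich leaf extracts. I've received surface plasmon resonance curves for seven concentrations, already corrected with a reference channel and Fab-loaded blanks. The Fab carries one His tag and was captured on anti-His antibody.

My habit would be a global 1:1 fit, but that assumes Fab leaves equally fast with and without systemin. With a single tag, antigen binding can apparently knock extra Fab off, and their blanks would know nothing about it. At this mass ratio, a 2% loss wipes out about half the maximum signal. Forcing such curves to zero could make a useful Fab seem to let go too quickly.

First I need the raw reference traces, to rule out sticking there. Then I'll see whether higher concentrations bring drooping plateaus or negative endings. Without either, my habit stands.

Otherwise I'll split the phases. Dissociation matters most to them, and it gets R = A × exp(−kd × t) + offset, timed from the switch to buffer, with the offset unconstrained in sign. Association gets clipped before the droop and fitted to R = Req × (1 − exp(−kobs × t)). The line kobs = ka × C + intercept supplies ka, and kd/ka supplies KD.

Neither the explanation nor the remedy is proven. I'll check that the intercept agrees with kd and that kd doesn't climb with concentration.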